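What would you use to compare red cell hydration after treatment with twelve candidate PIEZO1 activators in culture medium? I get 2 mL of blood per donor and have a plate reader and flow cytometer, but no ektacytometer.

I'd use osmotic fragility in 96-well plates. Dehydrated cells lyse at lower salt, so the shift in half lysis ranks your compounds, and 2 mL is enough.

- Wash three times and treat at 2% hematocrit at 37 °C, starting at 1 and 10 µM. At 1.1 mL per condition, you'll use about three quarters of your blood.
- Keep cultures sterile and sample at 0.5, 3, 6 and 24 hours. In RPMI/Albumax, 1 µM Yoda1 takes about 6 hours to dehydrate cells detectably, so early readings alone could miss real activators.
- Include matched DMSO, 5 µM Yoda1 and 1 µM A23187 at each time.
- Add 10 µL of cells to 190 µL of solution in duplicate, using water, 0.9% NaCl and ten concentrations from 0.15 to 0.60%.
- Leave for 30 minutes, spin, transfer 100 µL of supernatant and read at 415 nm, which suits so few cells better than 540 nm. Include compound-only blanks.
- Fit half lysis against each donor's vehicle. Lysis in 0.9% flags toxicity.

Pilot your medium with Yoda1 first, since onset may vary with dose and medium. RPMI's low calcium, about 0.4 mM, probably causes the delay, so include 1 µM Yoda1 for 30 minutes in HEPES saline with 2 mM calcium as a positive control. Serum, BSA and Albumax can also bind compounds and hide activity, so retest negatives in that saline without protein.

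Confirm hits by MCHC (hemoglobin divided by spun hematocrit), which is more direct but needs more cells, and check that the Gardos blocker senicapoc prevents the shift. Use the cytometer for Fluo-4 calcium responses, since scatter is too shape-dependent to rank hydration.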